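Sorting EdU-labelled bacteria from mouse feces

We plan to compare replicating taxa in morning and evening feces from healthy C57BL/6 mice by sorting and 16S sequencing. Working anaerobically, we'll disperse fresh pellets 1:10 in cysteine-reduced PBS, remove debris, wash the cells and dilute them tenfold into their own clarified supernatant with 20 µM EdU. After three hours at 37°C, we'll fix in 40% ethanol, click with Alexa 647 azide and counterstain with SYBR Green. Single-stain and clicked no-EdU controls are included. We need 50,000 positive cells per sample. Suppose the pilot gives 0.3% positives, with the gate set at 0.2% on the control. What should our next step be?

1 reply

With 0.2% of the control already in the gate, your net signal is about 0.1%, so roughly two thirds of the sorted events would be background. Collecting 50,000 means screening around 17 million cells, which is feasible, but the sequences would mostly describe whatever binds dye or autofluoresces. Longer sorting cannot improve that proportion.

Why so little signal? Some gut taxa lack the transport or thymidine kinase needed to use EdU, which limits your eventual interpretation, but that seems unlikely to silence almost an entire fecal community. Oxygen injury is also a weak candidate given anaerobic handling in reduced buffer. Failed detection deserves more attention, because your no-EdU and single-stain controls cannot show that the click reaction works inside these cells. Still, ethanol fixation generally admits small azide dyes, and washing should remove the cysteine that could bind copper.

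My main suspect is the incubation medium. Their own supernatant sounds physiological, but it is a tenfold PBS dilution of material from which the host and microbes have already taken most easily used nutrients. Clarification also removes the fiber and mucus particles that sustain fermentation. Cells that were replicating in the colon may make very little DNA during those three hours. Thymidine in the extract could compete with EdU as well, although dilution makes that less persuasive.

I would hold off sorting and run one split pilot from a single slurry, comparing your present condition with the same supernatant supplemented with reduced, defined, thymidine-free nutrients, each with its own no-EdU control. Include a known EdU-labelled culture, mixed into a spare fecal aliquot before fixation, to verify detection. If that culture is bright and feeding restores a distinct positive population, starvation is the explanation, which I think likelier than not. If it is dark, repair the staining first. Should feeding work, use the smallest supplement and shortest pulse that give clear separation, because prolonged growth could replace your morning and evening differences with a preference for the medium.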